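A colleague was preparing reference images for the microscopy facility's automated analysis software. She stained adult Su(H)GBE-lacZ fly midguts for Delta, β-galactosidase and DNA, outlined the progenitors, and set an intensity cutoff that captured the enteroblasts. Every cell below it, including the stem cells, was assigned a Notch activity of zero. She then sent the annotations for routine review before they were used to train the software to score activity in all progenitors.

These images are suitable for teaching software to find enteroblasts, but the zeros would teach it an error. Stem cells have a little Notch activity, which this synthetic reporter fails to register. Lowering the cutoff would merely admit noise.

She should rebuild the reference set with E(spl)mβ-lacZ, requesting the stock if necessary. Enteroblasts will still be bright, and stem cells should generally be dimly labelled. Cell identities must come from Delta and, ideally, esg-driven GFP, as β-galactosidase will now appear in both types. Each annotation should hold a continuous value, calculated as the mean inside a shrunken three-dimensional outline minus the median for that cell type in flies lacking the reporter.

Before releasing the set, she should verify that inducing Notch RNAi in adults erases the dim labelling, with temperature and reporter copy number held equal. She should also look for signal in normal stem cells lying apart from bright enteroblasts, to exclude stray light. Finally, the scores should be described as accumulated reporter signal, since their proportionality to Notch activity has not been shown.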